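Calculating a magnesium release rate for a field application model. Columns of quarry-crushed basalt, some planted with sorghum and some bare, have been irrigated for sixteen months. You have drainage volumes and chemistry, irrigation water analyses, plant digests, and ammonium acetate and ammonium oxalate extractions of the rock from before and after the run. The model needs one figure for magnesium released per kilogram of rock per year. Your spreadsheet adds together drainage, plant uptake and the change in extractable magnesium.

These extraction figures arise from two sources: weathering products, and primary rock that dissolves in the reagents. Crushing probably enlarges the second source by leaving fines and damaged surfaces, which irrigation then wears away. Even well-rinsed fresh basalt can therefore yield more than weathered basalt. Final minus initial equals new secondary material minus lost extractability, and adding a negative value cancels dissolution that really happened.

Remove that term from the spreadsheet and calculate:

Minimum release rate = (cumulative drainage Mg − input Mg + plant Mg uptake) / (rock mass × years).

Give the modeller this figure as a minimum, and flag any early drainage pulse, since a rate that includes it may not persist. Do not add the uncorrected final pools instead. They include primary magnesium and can dwarf the other terms.

List initial and final amounts separately as acetate-extractable and oxalate-extractable magnesium. For the relative effect of sorghum, compare replicated planted and bare columns leached equally long. No transferable correction factor exists for recovering the amount held in secondary phases.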